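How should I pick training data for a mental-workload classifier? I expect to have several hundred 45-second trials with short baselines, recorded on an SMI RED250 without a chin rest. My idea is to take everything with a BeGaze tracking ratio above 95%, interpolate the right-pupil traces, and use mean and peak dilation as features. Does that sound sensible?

Check the raw traces first, or your classifier could learn from interpolated filler. With a head-free RED250, BeGaze counts long gaps labeled as blinks toward successful tracking, so even a top-scoring trial can lack about a third of one eye's signal.

For each trial and baseline, count positive, non-blink right-pupil samples, divide by duration times sampling rate, and find the longest blink. If big shortfalls or multi-second blinks emerge, discard trials with blinks above 5,000 ms, or 500 ms in baselines. Other cutoffs might do as well. Review the survivors' coverage, then extract features.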